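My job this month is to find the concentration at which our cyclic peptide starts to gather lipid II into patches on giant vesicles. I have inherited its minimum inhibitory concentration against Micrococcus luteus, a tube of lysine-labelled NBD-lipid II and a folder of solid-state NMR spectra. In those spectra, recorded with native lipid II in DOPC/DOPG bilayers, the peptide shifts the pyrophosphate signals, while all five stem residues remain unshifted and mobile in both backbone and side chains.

The first thing to settle is whether the peptide uses the part of lipid II that carries the dye, and the spectra say that it does not. A lysine label can conceal clustering when a ligand engages the pentapeptide. A micelle model would not have excluded that, nor would a mobile lysine side chain alone, because the backbone can be held while the side chain moves. With only that evidence, I would have needed a tail label and a dye-free check. Here the entire stem, backbone included, stays free in a bilayer. I will use the inherited probe.

1. I will measure the stock by phosphate assay, then prepare DOPC films containing about 0.4 mol% probe.
2. From these I will grow giant vesicles by electroformation in 300 mM sucrose, shielding them from light.
3. I will make twofold dilutions of peptide in 300 mM glucose, so that the final concentrations run from well below to well above the inhibitory value. One sample will get no peptide.
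4. I will add equal amounts of vesicles to each dilution on BSA-coated slides and allow the same incubation time.
5. Using 488 nm excitation and unchanged settings, I will count the fraction of vesicles with patches. The onset is the lowest concentration at which that fraction reproducibly exceeds the untreated value.
6. I will repeat the series in 1:1 DOPC/DOPG, with and without 1 mM calcium, because membrane charge and calcium can alter what assembles. These are the values to compare with growth inhibition.

I will report an onset range for each membrane condition. If it falls near the inhibitory concentration, that will be consistent with clustering contributing to activity, although it will not establish how the cells die or whether the peptide itself oligomerises. I can dry the first films this afternoon.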